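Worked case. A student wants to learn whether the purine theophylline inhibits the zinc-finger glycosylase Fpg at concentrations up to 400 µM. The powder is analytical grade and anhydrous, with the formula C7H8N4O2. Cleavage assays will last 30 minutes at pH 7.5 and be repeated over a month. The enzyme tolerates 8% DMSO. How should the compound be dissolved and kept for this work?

Keeping a compound in solution for weeks raises the question of whether it will become a different reagent. A related purine, 2-thioxanthine, does so. Although inactive at 400 µM when pure, it forms a disulfide in DMSO that oxidises Fpg's zinc finger. Its stocks therefore call for LC-MS, zinc release measurements and an excess-TCEP control.

That conversion joins two molecules through their sulfur atoms. Theophylline's formula contains no sulfur, so it cannot form a disulfide, and an ordinary stock is appropriate.

Dissolve the powder at 10 mM in DMSO and freeze it in aliquots. Thaw one for each session and make serial dilutions in DMSO. Add each at one part in 25, giving a top concentration of 400 µM, and compare cleavage with a control containing the same 4% solvent.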